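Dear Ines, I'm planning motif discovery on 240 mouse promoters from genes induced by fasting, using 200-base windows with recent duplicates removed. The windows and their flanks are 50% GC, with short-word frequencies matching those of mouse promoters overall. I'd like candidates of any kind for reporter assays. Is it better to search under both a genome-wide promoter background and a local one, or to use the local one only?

The local model learns what is normal from the very regions under study, and such a model can explain away a real signal that resembles their peculiarities. This is how homeodomain sites go missing in AT-rich promoter families. The model expects so many AT-rich words that a modest excess impresses it very little, whereas a genome-wide promoter model expects fewer and lets them through.

For that difference to arise, though, your regions must depart from promoters in general, and yours don't. The two models would assign practically the same probabilities, so the second search would repeat the first.

Use the local background only, built from a few kilobases around the start sites. Run your search once with it, and take the candidates through your normal validation before choosing reporters.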